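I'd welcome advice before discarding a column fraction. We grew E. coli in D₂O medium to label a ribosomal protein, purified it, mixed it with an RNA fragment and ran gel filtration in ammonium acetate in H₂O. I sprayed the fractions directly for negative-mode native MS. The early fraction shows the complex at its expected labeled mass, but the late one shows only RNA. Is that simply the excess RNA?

Blaming the heavy water would send you after an artifact you have no reason to expect. Protein anions can disappear, apparently through sodium adduction, when D₂O is in the solution being sprayed. Yours was in the growth medium, and your fractions are in H₂O. Read the late peak as free RNA. As usual, confirm its mass, check that it elutes where RNA alone does, and run a protein-stained gel to catch material below the spectrometer's detection limit. If those agree, keep the early fraction and discard the late one.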